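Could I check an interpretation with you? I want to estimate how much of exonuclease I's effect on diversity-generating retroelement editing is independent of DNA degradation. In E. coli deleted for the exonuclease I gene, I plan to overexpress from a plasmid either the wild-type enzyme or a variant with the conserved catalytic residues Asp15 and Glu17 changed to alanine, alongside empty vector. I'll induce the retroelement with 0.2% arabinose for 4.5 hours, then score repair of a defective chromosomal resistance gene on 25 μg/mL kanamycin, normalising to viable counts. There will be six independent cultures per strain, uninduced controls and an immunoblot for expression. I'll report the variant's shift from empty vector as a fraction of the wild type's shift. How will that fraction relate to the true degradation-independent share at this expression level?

The fraction depends on the variant really being unable to degrade DNA, so my first thought is whether overexpression could turn a trace of leftover activity into a meaningful amount. That would inflate the apparent degradation-independent share.

Asp15 and Glu17 help hold the magnesium ions that carry out hydrolysis. In this nuclease family, losing even one such residue typically cuts activity by orders of magnitude, and you are removing two. As a rough estimate, a ten-thousandfold loss combined with hundredfold overexpression would leave 1% of a normal cell's exonuclease I activity, and the double mutant may well be weaker still. For that to matter, such a trace would have to remove much of the retroelement cDNA before it was used or cleared by the cell's other nucleases. That is unlikely, even over 4.5 hours, because the cDNA is continually made and turned over.

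The deletion removes any contribution from the native enzyme, empty vector gives both shifts the same baseline, and the uninduced controls and viable counts cover background resistance and growth differences. The blot will tell you whether the two proteins are comparably abundant, and six cultures let you put an interval on the ratio.

So the fraction should approximate the true degradation-independent share at this expression level, within experimental error. A value near zero means the effect needs degradation, and a value near one means it largely does not.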